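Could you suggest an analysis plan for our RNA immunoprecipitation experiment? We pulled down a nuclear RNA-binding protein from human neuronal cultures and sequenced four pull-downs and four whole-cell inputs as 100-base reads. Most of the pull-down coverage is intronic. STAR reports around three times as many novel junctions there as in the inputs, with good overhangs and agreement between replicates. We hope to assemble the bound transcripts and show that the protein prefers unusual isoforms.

Begin by screening all eight alignments for repeat-induced junctions with EASTR, before assembling anything. Enriching introns also enriches repeats, and STAR and HISAT2 can split an unspliced, edited or polymorphic read between two neighboring copies. Overhang, motif and replicate filters let many of these through, so binding to repeat-rich RNA could look like a preference for new isoforms.

1. Give the program your BAM files and the reference genome. It compares 100-base windows around the paired splice sites, then judges similar pairs by their genomic copy number and by whether the joined exonic sequence maps without a gap.
2. Discard alignments supporting flagged junctions. Screen your guide annotation as well, because catalogs contain suspect introns.
3. Assemble with and without filtering. Known transcripts should be almost entirely preserved, but examine any losses in tandem gene families.
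4. Tabulate flagged fractions for pull-down and input, and count distinct junctions again. The fraction of alignments removed will not tell you the fraction of novel junctions lost.

Pursue only the enrichment that survives, and verify key isoforms experimentally, since passing does not prove splicing.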